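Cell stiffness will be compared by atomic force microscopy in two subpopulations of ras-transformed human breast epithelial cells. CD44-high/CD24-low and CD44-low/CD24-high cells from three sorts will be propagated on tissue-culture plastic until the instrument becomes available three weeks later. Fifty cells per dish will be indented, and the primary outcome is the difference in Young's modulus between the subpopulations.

Grouping measurements by sort gate requires identities to persist until indentation. Both fractions will therefore grow attached with 10% foetal calf serum in equal parts DMEM and F12, plus 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, which can sustain them for around a month. Mammosphere medium is excluded because, despite its reputation, adherent stem-like cultures become partly epithelial in it within two weeks and non-stem cultures perish. As laboratories disagree on stability, inclusion will require CD44/CD24 confirmation weekly and in a sister dish on measurement day.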